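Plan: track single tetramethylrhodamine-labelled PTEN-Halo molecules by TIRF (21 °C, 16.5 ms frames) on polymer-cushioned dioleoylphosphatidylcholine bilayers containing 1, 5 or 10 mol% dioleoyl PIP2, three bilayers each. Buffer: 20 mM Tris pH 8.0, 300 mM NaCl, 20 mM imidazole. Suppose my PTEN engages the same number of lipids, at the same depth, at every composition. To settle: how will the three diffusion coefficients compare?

I start with what sets the drag on a peripheral protein. The bilayer is roughly a hundred times more viscous than water or more, so mobility depends mainly on the lipids PTEN holds, how deeply it inserts, and the viscosity of the membrane. With the first two fixed, a difference would have to come from the surrounding membrane or from the measurement.

Could PIP2 itself change the fluidity? Its headgroup is bulky and highly charged, and 10 mol% is more than a trace. But both lipids have dioleoyl chains, and 21 °C is about 40 degrees above the melting transition of DOPC, so I am barely changing the hydrocarbon interior. The buffer contains no calcium or magnesium to bridge PIP2 into clusters, while the salt screens long-range electrostatics and the cushion reduces contact with the support. Halving diffusion would take something like a doubling of viscosity. My rough expectation is a change of ten percent or so, probably comparable to the variation between bilayers.

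I also wonder whether 300 mM NaCl will weaken binding enough to leave few, short tracks at 1 mol%. That could cost precision, but how often a molecule lands and how long it stays do not set its speed while bound in the same state. At a rough 1 to 3 µm²/s, it moves about 0.25 to 0.45 µm per frame, well above a typical localisation error of a few tens of nanometres. Even short tracks should therefore give usable steps, with similar motion blur at each composition.

So I expect the three diffusion coefficients to be approximately equal, with at most a slight decline at 10 mol%. More PIP2 should show up mainly as more binding events, and possibly longer apparent residence through rebinding.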